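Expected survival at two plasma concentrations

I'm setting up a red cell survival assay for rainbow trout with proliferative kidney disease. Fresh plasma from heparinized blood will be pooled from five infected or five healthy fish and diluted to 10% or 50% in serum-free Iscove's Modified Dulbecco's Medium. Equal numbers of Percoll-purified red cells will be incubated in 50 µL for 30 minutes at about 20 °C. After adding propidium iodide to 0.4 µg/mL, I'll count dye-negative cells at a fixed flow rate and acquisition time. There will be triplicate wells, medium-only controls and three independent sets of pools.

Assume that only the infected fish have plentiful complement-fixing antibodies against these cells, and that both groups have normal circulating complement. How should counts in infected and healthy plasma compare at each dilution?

Let's start with what the cytometer counts, which is dye-excluding cells in a fixed volume. Trout red cells are nucleated, so a permeabilized cell stains with propidium iodide, while one that disintegrates leaves the gate. Either way our count falls. Without complement-fixing antibody, we would expect counts near the medium control.

Could heparin hide the killing? It does inhibit complement, but ordinary anticoagulation leaves us roughly 1 to 2 U/mL in 10% plasma and 5 to 10 U/mL in 50%. That may blunt lysis, but abolishing it with plentiful antibody would probably take considerably more. Heparin also leaves calcium and magnesium available, and the medium supplies both. The plasma is fresh, and trout complement works well at 20 °C.

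Could something mimic killing? Antibody could agglutinate cells, so that several register as one event. That would exaggerate the loss in the same direction, and we would see it as clumps or altered pulse width. Antibody-independent lysis should be minor, since these cells carry regulators against their own species' complement, and the healthy pools measure that background.

We should therefore expect fewer dye-negative cells in infected than in healthy plasma, with healthy plasma near the medium control at both dilutions. The gap should be clearest at 50% and smaller at 10%, where complement may become limiting, although we can't predict its exact size. If we want to attribute the loss specifically to complement, infected plasma heated to about 45 °C for 30 minutes should restore the counts.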